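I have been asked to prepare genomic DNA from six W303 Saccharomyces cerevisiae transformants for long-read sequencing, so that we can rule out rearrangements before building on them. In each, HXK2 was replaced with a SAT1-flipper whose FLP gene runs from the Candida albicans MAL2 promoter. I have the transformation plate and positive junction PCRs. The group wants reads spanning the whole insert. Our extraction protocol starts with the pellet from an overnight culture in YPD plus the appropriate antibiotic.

The sequencing depends on having plenty of cells that still contain the insert, so that first step needs changing. S. cerevisiae with this cassette grows poorly in nourseothricin broth, and I could get tiny pellets from correct clones. Dropping the drug is risky too. MAL2 is leaky in this yeast even on glucose, so I might sequence many cells that have already excised the cassette.

Selective agar does support growth, so I will collect my cells there.

1. I will streak the clones and their parent on YPD plates with 10 or 75 µg/mL nourseothricin, keeping a dose that stops only the parent.
2. After two to three days at 28–30 °C, I will spread one colony per clone into 2 × 2 cm patches on fresh selective plates, making several to get enough material.
3. A day or two later, I will scrape cells into water for extraction and freeze some in 15% glycerol at −80 °C.

Mixed populations also pass junction PCR, so before submitting the DNA I will use flanking primers to look for the shorter excision product.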